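An estimate can look steady simply because nobody has changed the way it was obtained. Chemists meet this when they classify excited molecular rings by calculated magnetic behaviour. A calculation can pass its internal checks while another method assigns a borderline ring a different class. The reason is not established.

Microbiologists meet it when relating a gene's expression to bacterial growth rate. The slope can change even in sign between datasets, possibly through noise or real regulation. In neither field does one source reveal how far the others will differ.

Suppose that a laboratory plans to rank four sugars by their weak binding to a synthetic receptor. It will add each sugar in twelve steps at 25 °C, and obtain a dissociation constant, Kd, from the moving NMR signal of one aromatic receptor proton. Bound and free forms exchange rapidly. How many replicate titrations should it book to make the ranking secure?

All those replicates would share one vantage point, and repetition cannot expose an error common to every repeat. The chosen proton corresponds to the single calculation or dataset. In other weak complexes, protons on the same molecule can disagree enough to reverse a ranking. If this receptor behaves similarly, more titrations could merely tighten the intervals around a doubtful order.

The laboratory should therefore examine one titration per sugar before booking the rest, fitting every resolved, nonexchanging proton separately. Small or nearly straight responses often explain extreme values. If the large, plateauing responses agree, it should rank by a shared Kd and publish the spread. If they conflict, it should report them individually. It can then book enough replicates to resolve the gaps that survive dropping each proton, reserving material to confirm the decisive comparison by another technique.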